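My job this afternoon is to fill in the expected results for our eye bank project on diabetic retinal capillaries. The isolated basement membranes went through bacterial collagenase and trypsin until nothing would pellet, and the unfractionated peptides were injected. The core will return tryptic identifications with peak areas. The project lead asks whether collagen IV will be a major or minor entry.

Most people would start by marking it minor, since collagenase fragments escape a tryptic search. But we kept the entire digest, including the resistant NC1 domains that probably provide strong peptides. I will write "major, roughly 13–21% of matrix signal, though not necessarily first." The evidence for that range is slim, so I will verify it by dividing summed collagen IV area by total matrix area and multiplying by 100. I will also look for about twice as much α1 as α2. A weak result would send me to the NC1 signals first.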